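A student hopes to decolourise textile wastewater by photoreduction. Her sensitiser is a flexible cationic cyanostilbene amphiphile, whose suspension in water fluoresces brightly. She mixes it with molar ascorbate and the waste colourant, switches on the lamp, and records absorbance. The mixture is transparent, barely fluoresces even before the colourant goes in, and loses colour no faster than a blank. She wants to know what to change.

**Why has so much electrolyte not assembled the sensitiser?**
Anion identity can matter more than concentration. Ascorbate probably replaces the counterion and dissolves the particles, letting molecular motion waste the excitation.

**What should she add?**
She should titrate a charge-diffuse anion, such as iodide, into the sensitiser in molar ascorbate until emission plateaus. After confirming particles microscopically, she should retest against a vial without iodide.

**Should she grow better crystals by heating?**
No. Rapidly precipitated aggregates can be about ten times more active, although she should check this for her dye.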